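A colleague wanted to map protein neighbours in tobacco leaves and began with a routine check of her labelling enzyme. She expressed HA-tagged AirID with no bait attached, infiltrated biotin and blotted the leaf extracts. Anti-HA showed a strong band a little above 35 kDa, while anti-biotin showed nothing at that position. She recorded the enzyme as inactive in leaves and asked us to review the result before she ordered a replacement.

Her blot does not support that conclusion. BioID and TurboID label themselves, but unfused AirID can be fully active without a detectable biotin band at its own size. That behaviour is known from limited work with wheat germ and bacterial preparations, so she should measure activity in her own material by giving the enzyme another protein to label.

She can recover the enzyme through its HA tag and incubate it with biotin, ATP and an AviTag substrate of clearly different size. An anti-biotin band at the substrate's position, absent without enzyme, establishes catalysis.

Because ordinary BirA also passes that test, she should then express an AirID–bait fusion with a known partner and look for biotin on the partner. Unfused AirID and a non-interacting protein will show the background, and untransformed leaves will identify the plant's own biotinylated proteins. The fusion may itself become labelled even though the free enzyme did not.

So far she has shown that her construct is expressed, and she has no reason to replace it.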